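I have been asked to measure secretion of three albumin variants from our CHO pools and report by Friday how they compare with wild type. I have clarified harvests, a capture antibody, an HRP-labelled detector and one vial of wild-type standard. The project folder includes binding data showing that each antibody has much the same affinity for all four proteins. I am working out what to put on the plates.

A sandwich signal depends on how well the detector binds protein that the capture antibody is already holding. Nothing in my folder measures that. Capture might reshape a distant site in one variant, and a reading could be off about fourfold despite those affinities. There is too little evidence to predict the size or direction for albumin, so I must measure it.

That means I need four standards. I will purify each protein from our CHO process, assign concentrations by A280, and titrate them side by side in mock harvest. After fitting four-parameter logistic curves, I will check parallelism, remembering that a constant bias leaves curves parallel too.

The deciding number is r, the apparent concentration on the wild-type curve divided by the A280 concentration. Unless it stays acceptably near one across dilutions, that variant gets read against itself. I will also test recovery of five known additions on several days.

If purification cannot be finished by Friday, I will compare stained-gel bands by densitometry and mark the ELISA ranking as unverified.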